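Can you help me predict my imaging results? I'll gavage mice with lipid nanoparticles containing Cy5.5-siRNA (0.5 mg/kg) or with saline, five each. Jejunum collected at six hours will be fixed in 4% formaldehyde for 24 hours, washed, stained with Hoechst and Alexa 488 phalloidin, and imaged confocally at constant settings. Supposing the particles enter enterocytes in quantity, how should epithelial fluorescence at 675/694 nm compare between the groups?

The main competing signal at these wavelengths comes from food. Chlorophyll breakdown products in ordinary alfalfa-containing chow fluoresce in the Cy5.5 range, so your saline tissue may not be black. To hide the difference, though, they would have to rival the label inside the epithelium. Most of that material is in the gut contents, which washing largely removes and confocal sectioning separates from the cells. Formaldehyde-induced fluorescence is mainly at shorter wavelengths, and neither Hoechst nor Alexa 488 is appreciably excited at 675 nm.

Your dose is about 10 µg per mouse, or roughly 0.7 nmol of siRNA. As a rough illustration, just 1% of that in 0.1 mL of epithelium would average 70 nM, with much higher concentrations inside endosomes. With the substantial uptake you are supposing, that should stand out over residual background.

The other question is whether the label survives until imaging. Formaldehyde crosslinks short RNA inefficiently, so some could wash out, particularly if you use detergent for the phalloidin stain. However, it would take near-complete loss to erase the contrast. Most internalized siRNA remains in endosomes, surrounded by fixed protein, and your protocol includes no solvent dehydration or paraffin embedding to strip the lipids. Cy5.5 tolerates formaldehyde, and six hours is short compared with the several days over which enterocytes are replaced.

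I would expect clearly higher epithelial fluorescence in the nanoparticle group, probably as cytoplasmic puncta beneath the phalloidin-stained brush border, varying from villus to villus. Saline mice should show low background, perhaps with occasional bright food debris in the lumen. Measure within the cell outlines so that debris and mucus-bound particles are excluded. The excess will show uptake of the label, although it will not by itself establish that intact siRNA reached the cytosol.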